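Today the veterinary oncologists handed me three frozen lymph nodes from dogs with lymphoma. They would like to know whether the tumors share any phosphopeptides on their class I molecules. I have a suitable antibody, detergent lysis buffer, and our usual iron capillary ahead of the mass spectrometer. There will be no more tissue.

With so little material, I cannot afford C18 shedding hydrophilic peptides and passing along ion-suppressing detergent. I'll choose a HILIC (hydrophilic interaction) tip, which holds peptides through a wash in 90% acetonitrile/20 mM ammonium formate, pH 3, and releases them in 50% acetonitrile/0.2% acetic acid.

Nodes are full of capillary-blocking DNA, so my lysis needs Benzonase at 100 U/mL plus 2 mM MgCl₂. Before enrichment I'll esterify twice, timing 15 minutes each to minimize by-products. The benefit in canine samples is uncertain, so spiked standards will track my losses.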